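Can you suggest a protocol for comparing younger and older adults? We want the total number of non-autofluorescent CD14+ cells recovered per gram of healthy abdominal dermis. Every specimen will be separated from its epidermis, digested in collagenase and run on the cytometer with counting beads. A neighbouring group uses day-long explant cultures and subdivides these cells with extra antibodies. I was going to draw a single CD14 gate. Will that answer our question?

Yes, a single gate suits this count. Subdividing matters when digested cells are compared with cells that have crawled out of explants. After about a day, those emigrants can be mostly CD1c+, with the CD1c− subset left in the dermis, so a change of mixture can resemble maturation. That finding varies between labs, and people using explants should check it in their own material.

All your specimens will be digested, so migration never selects which cells reach the tube. You also want the total, and both subsets belong in it. Counting only CD1c+ cells would leave out part of your answer.

1. Trim away the fat and loosen the epidermis with 0.14 U/ml dispase overnight at 4 °C.
2. Remove the epidermis, blot the dermis in a consistent way, and weigh it.
3. Mince it and digest for 120 minutes at 37 °C with 200 U/ml collagenase type IV and 100 U/ml DNase I. This is a workable starting recipe with small yields. Confirm that your enzymes spare CD14 and the other markers.
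4. Filter and wash the suspension, noting what fraction you take for staining.
5. Stain the cells and add a known number of beads just before acquisition.
6. Gate live, single CD45+HLA-DR+CD3−CD19− cells, exclude autofluorescent and XCR1+ events, and count everything that is CD14+.
7. Divide CD14+ events by bead events and multiply by the number of beads added. Divide that by the fraction of the digest stained and by the dermal weight in grams.

Use the same enzyme lots and timing for both age groups, and interleave their processing as far as surgery allows. Treat each donor as one observation, and report the values as cells recovered per gram, since digestion does not release every cell. Keep your pooled CD14 gate and compare those totals between the groups.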